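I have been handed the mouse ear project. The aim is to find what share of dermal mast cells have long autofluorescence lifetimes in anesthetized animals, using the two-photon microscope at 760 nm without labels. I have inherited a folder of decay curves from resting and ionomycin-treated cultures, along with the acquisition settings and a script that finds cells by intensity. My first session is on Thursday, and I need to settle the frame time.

Ordinarily I would reuse the culture settings, but that assumes long-lifetime cells stay bright in tissue. In living human dermis they become the faint ones, by about 2.5-fold or slightly more, reversing the order in unsensitized cultures. My script could skip exactly what I am counting. I cannot assume that ratio for mice, so I will first measure both groups at equal depth and fixed, safe power. My frame time will be pilot time × required photons / the fainter group's photons. Then I will rescan longer with a lower threshold. A rising long-lifetime share means I was losing cells.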